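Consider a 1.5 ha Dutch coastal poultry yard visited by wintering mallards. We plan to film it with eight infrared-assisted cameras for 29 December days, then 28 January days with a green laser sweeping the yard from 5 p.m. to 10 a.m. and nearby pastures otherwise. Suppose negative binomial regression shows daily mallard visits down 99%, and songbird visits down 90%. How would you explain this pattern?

We can start with when each kind of bird meets the beam. Wintering mallards commonly feed on land between dusk and dawn, when the laser is sweeping the yard and a moving green spot is most conspicuous. Songbirds come by day, and with January sunrise at roughly 8:30 to 8:50, they meet it in the yard only during their morning feeding, although sweeping the pastures may also discourage their approach later. We would therefore expect a working deterrent to exclude mallards almost completely and songbirds somewhat less, as we find.

Because the control fell in December and the treatment in January, we should ask whether the birds would have left anyway. For season to explain the result, mallard visits would have to fall about a hundredfold, and songbird visits tenfold, between adjacent midwinter months. Mallards are abundant on the Dutch coast in both, with autumn arrival largely complete and spring departure still ahead, and day length changes only modestly. Frost or flooding can move birds around locally, but ordinary winter weather is very unlikely to keep both ducks and songbirds out of a regularly used yard for four weeks. Cold could even make a poultry yard more attractive.

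We can also see how little a plausible seasonal change would matter. If mallard visits would have halved naturally, the laser would still have cut the remainder from 50 to 1, or by 98%. The same assumption leaves an 80% reduction for songbirds. The exact percentages could shift, particularly for songbirds, but the conclusion would be the same.

We therefore attribute the pattern to the laser. It nearly eliminates mallard visits because it covers their night-time feeding hours, and it reduces songbird visits a little less, most likely because daylight makes the beam less conspicuous and the yard is unswept after 10 a.m.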